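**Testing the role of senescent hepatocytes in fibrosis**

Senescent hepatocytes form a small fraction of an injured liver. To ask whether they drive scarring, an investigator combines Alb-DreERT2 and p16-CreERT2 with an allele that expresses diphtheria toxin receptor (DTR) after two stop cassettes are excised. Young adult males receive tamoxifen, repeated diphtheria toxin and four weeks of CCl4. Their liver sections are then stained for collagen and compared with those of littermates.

The comparison should ideally include each driver alone with DTR, and both drivers without DTR. When only one control is feasible, use Alb-DreERT2;DTR mice given identical tamoxifen, toxin and CCl4.

The reason is numerical. Off-target killing approximates population size × fraction recombined × probability of lethal leak. Dre leaves most hepatocytes with just one stop, so slight leak could produce fibrosis under prolonged toxin treatment. The tempting p16-CreERT2;DTR control escapes this injury and therefore makes ablation appear less favorable.

Expect any added fibrosis to be mild at four weeks. Because evidence is sparse and leak remains a hypothesis, pilot the schedule in Alb-DreERT2;DTR mice without CCl4, with and without toxin, measuring ALT, cell death and collagen. Absent fluorescence does not establish safety. Choose the shortest effective course, revalidate beyond four weeks, and replace the system if background approaches the expected effect.

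Score each zone separately, since periportal or midlobular fibrosis confined to Alb-DreERT2;DTR carriers suggests an artifact. Report that the p16 knock-in and its recombinase are unmatched.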